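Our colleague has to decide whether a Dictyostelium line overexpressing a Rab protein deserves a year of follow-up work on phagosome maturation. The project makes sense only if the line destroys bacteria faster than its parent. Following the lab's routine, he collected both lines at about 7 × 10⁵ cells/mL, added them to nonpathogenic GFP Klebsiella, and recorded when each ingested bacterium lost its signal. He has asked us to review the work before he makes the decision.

Most people would compare the two curves and, if they overlapped, score more bacteria before dropping the project. Extra scoring helps little here. Parents grown this way need only 3–5 minutes per bacterium, so overlap is plausible even if the protein helps.

We recommend postponing the decision until he has a slower parent to compare against. He should test the parent alone at 0.7, 2, 3.5 and 5 × 10⁶ cells/mL and adopt the lowest density that brings median signal survival to 15–20 minutes while sparing motility and ingestion. Evidence for this slowing comes from a single amoeba background and bacterial strain, so he needs to see it in his own flasks.

Both lines should then be harvested at that density, closely matched, because an overgrown parent could launch a year of work on an artefact. Around eight independent experiments, each tracking 30 bacteria per line, is a reasonable plan. Each yields one score, 100 × parent AUC / overexpressor AUC, where AUC is the Kaplan–Meier area over 0–75 minutes. Scores consistently above 100 would justify follow-up in dense cultures.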